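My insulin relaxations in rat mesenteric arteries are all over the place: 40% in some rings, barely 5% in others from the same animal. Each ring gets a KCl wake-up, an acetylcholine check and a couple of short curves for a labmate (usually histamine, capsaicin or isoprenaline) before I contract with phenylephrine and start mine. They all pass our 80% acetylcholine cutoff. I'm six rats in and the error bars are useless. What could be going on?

My best bet is your labmate's curves, especially capsaicin. It desensitizes sensory nerves for hours, and the CGRP it releases can suppress endothelial NO production. Insulin uses NO and may use CGRP receptors too. Those rings could still pass your acetylcholine check, because prostanoids and hyperpolarization cover for lost NO.

Before using another rat, sort your existing results by what each ring received. If the poor responders had capsaicin, confirm it with paired fresh rings, giving one 1 µM capsaicin for 20 minutes and the other vehicle, then washing and running insulin. The NO loss is less certain in rings than in perfused beds, so check it in spare pairs by comparing acetylcholine relaxation in 70 mM KCl with 10 µM indomethacin.

From now on, use dedicated rings or go first, as longer washing may not help. Rinse shared baths with ethanol, since capsaicin sticks. If the split holds, your six rats are useful pilot data, though they can't separate nerves from NO.

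If it doesn't, look at precontraction. Insulin is a weak dilator and strong tone easily masks it, so titrate phenylephrine to 50 to 70% of each ring's maximum. Run a vehicle ring alongside, because fading tone over a slow curve can mimic relaxation. Also use the same branch order throughout.

Next I'd suspect delivery, because dilute insulin sticks to glass and plastic. Make it fresh in low-binding tubes with 0.1% BSA and allow a fixed 5 to 10 minutes per concentration.

Should the scatter persist, repeat the acetylcholine check at the end with indomethacin, before and after 100 µM L-NAME. Even untreated rings can pass 80% despite poor NO production.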